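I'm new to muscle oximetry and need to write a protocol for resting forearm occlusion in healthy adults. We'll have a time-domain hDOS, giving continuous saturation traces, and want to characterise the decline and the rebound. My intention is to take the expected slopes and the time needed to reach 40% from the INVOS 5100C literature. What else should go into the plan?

Your numbers come from a continuous-wave instrument, while your measurements will come from a time-domain one. For this pair, on healthy young forearms, the difference is large. The hDOS reading declines about half as quickly, or slower still, and its rebound is slower as well. An occlusion timed from INVOS papers will finish well above 40%.

First, choose one muscle and stay with it, since rates can vary by site.

Second, and most important, find reference values for that muscle with your device and probe geometry. On the brachioradialis, with source and detector 2.5 cm apart over about 4 mm of fat, hDOS starts near 70%, initially loses about 4 points a minute and regains about 1 point a second.

Third, specify 3 minutes of occlusion at 50 mmHg above systolic. You should bottom out near 60% if the early slope continues. A set duration is workable, though it isn't demonstrably better than a target and may add variability to recovery.

Fourth, test anything you still wish to borrow. Run the occlusion in a few people, making sure the finger pulse is absent, and extract the first-minute slope, minimum and recovery rate. Ideally, measure the same muscle with the INVOS 30 minutes afterwards. Keep the values that agree within the person-to-person spread and substitute your own for the rest.

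You may wonder why two oximeters should disagree so much. One candidate is bias from the scattering assumptions in the continuous-wave calculation. Another is that overlying skin and fat weaken the muscle's contribution to the time-domain fit. Neither is confirmed, and which device is nearer the truth remains open. Your pilot won't settle that, and your protocol would be the same either way. Write it around hDOS values and a fixed duration, and add a saturation target only after piloting it.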